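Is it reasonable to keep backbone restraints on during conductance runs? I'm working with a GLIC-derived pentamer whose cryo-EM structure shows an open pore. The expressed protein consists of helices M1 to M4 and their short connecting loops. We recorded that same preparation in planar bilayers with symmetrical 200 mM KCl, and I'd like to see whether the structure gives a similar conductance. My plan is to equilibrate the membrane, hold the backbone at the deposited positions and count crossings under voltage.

Yes, your plan suits this protein.

Holding deposited coordinates causes trouble in full-length pentameric receptors when the extracellular domain is too compact. Restraints keep its side entrances narrow, which can suppress inward current and create false rectification. That situation calls for about a microsecond of free relaxation before restraining to open snapshots.

Your protein contains only M1 to M4 and short loops. It has no extracellular vestibule, so ions reach the pore directly from solution. Your recordings also come from that construct, making the comparison fair. Long relaxation has no extracellular entrances to widen here, and it could let the pore collapse. Go ahead as follows.

1. Build the system with lipids, protonation states and 200 mM KCl chosen to match the recordings. Leave ample water on both sides of the membrane.
2. Restrain the backbone to the deposited coordinates at 5 kcal/mol/Å². Equilibrate until membrane area and pore hydration are steady, and confirm that water runs continuously through the pore.
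3. Keep the restraints on, and apply 0, ±100 and ±250 mV. Set the field with E = V/Lz, using the full box height for Lz.
4. Run at least three independent 150 ns replicates at each voltage. Extend them if you see only a handful of crossings.
5. Calculate I = Q/t, where Q is the net charge transferred, counting both potassium and chloride with the proper signs. The zero-voltage current should be indistinguishable from zero.
6. Fit the negative and positive branches separately. Compare both slopes and their ratio with the bilayer data, using the spread among replicates for uncertainty.

If the numbers disagree, check sampling, protonation and ion parameters, and consider whether the imaged state is the one you recorded. Report the result as the conductance of this construct, since the full-length receptor has additional resistance along its entry route.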